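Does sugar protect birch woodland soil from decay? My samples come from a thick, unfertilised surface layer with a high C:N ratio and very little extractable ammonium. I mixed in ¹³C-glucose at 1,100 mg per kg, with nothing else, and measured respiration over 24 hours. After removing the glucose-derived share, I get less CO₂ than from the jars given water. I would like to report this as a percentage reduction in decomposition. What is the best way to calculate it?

You gave a large carbon dose to soil with little available nitrogen. Its microbes may be respiring your sugar while breaking down organic matter for nitrogen, so CO₂ alone could give even the wrong sign.

Repeat the incubation with ¹⁵N pool dilution alongside, since uptake masks production in plain ammonium readings. Mix 99 atom% ¹⁵NH₄Cl, at only 3 mg N per kg, into moisture-matched glucose and water jars. Extract separate sets at 0, 4 and 24 hours (10 g soil, 50 mL of 1 M KCl, one hour). Filter, diffuse with MgO onto acid traps for three days, and measure ammonium-N per kg (M) and ¹⁵N atom% excess (E). Check beforehand that ammonium stays measurable, and shorten the interval if necessary.

Gross mineralisation over time t is [(M₀ − Mₜ)/t] × ln(E₀/Eₜ)/ln(M₀/Mₜ), or (M/t) × ln(E₀/Eₜ) when M holds steady.

Report amended minus control for both this and native CO₂. Two decreases support slower decomposition. If mineralisation rises instead, and it can rise severalfold, call the fluxes decoupled. That hints at faster decay, though microbial turnover could also explain it.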